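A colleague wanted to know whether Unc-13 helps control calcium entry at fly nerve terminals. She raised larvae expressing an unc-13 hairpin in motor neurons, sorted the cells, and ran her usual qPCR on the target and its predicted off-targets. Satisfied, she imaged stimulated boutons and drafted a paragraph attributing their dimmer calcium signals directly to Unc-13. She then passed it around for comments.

Her checks cannot establish that only one gene changed. Sustained unc-13 knockdown can also lower Rim and cac, which encodes the calcium channel itself. Among active-zone genes, such secondary losses can approach those from direct silencing. She should return to her cDNA, quantify cac, Rim and Rbp against stable references, and compare biological replicates with matched controls. Any decline needs confirmation by summing that protein's staining within Brp-marked active zones. If Cac is depleted, her paragraph must report both losses. Assigning the defect to Unc-13 then requires restoring or sparing the affected partners.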